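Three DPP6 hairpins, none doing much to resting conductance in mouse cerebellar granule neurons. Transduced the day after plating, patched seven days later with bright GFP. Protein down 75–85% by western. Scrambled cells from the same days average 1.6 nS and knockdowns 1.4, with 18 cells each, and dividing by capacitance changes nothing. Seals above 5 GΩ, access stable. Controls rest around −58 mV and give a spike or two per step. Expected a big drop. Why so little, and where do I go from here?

My best bet is that you're recording too early. DPP6 supports a TASK-3-like resting current, and these neurons don't settle electrically until about two weeks. At day 8 there's probably little to remove, which same-day controls and dividing by capacitance can't fix. Resting at −58 mV with only a spike or two suggests immature cells, as mature ones usually sit nearer −75 mV and fire repetitively. Check whether your figure is corrected for junction potential.

Keep all three hairpins and record at 14 to 18 days after plating, interleaved with scrambled cells. How much you'll gain is uncertain, so pilot both groups at days 10, 14 and 18. Fix your window where controls fire repetitively and their resting potential and input resistance have leveled off. Working hairpins should then depolarize cells and lower conductance.

Check for the current in controls. Hold at −20 mV, ramp down to −110 mV, and switch the bath from pH 7.4 to about 6.0. Look for an acid-sensitive current reversing near the potassium equilibrium potential. If it stays small, compare 5 with 25 mM KCl in the growth medium, since this affects both maturation and channel expression. Survival may suffer in low potassium.

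In the same session, compare A-current in scrambled and knockdown cells. Losing DPP6 should shrink it, shift inactivation positive and slow recovery. If it's unchanged, the remaining protein may be enough, so allow longer or use CRISPR.

If mature controls have substantial acid-sensitive current and the A-current changes, compare that acid-sensitive component between groups, because total conductance dilutes the effect and seal leak could contribute up to 0.2 nS. If that also holds steady across mature preps, DPP6 probably contributes little at rest in your cultures.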